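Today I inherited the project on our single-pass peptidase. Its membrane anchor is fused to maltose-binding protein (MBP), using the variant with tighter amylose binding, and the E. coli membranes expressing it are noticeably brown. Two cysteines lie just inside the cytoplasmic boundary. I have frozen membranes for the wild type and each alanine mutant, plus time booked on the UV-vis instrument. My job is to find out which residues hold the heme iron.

I'm tempted by C12E8 because it would let me follow protein at 280 nm. But transparency tells me nothing about whether the site survives. Detergent can take away a ligand and leave the heme, making my wild type look like its mutants. I'll start with Triton X-100 and run dodecyl maltoside (DDM) beside it before assigning anything.

First I'll make fresh Triton and keep it cold and dark, since peroxides distort heme spectra. I'll suspend wild-type membranes in 50 mM Tris, pH 7.4, with 150 mM NaCl, and divide them. One half gets 1% Triton and the other 2% DDM. After an hour at 4°C, I'll spin at 40,000 × g for 30 minutes.

The supernatants go onto amylose columns equilibrated and washed with 0.1% Triton or 0.2% DDM. I'll add 10 mm-free maltose stock to a final 10 mM for elution and save each elution buffer as its blank. Triton means I need a separate protein assay.

Then I'll compare shapes. Bands near 370 and 450 nm point to two thiolates. One band at 370–385 nm could be one thiolate or free hemin, and a 450 nm shoulder could mean a partly disrupted site. Bands near 360 and 421 nm point to thiolate plus nitrogen.

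If the preparations disagree, I'll purify all three constructs together in whichever retains the six-coordinate spectrum, and report both conditions. Mutants may keep their heme, so color alone won't help.

I'll also check coelution by gel filtration, add imidazole to a spare aliquot to look for the 360 and 421 nm pair, and confirm thiolate ligation by electron paramagnetic resonance.

The evidence for detergent sensitivity is slight, so Triton may offer no advantage here. My comparison also changes concentration along with detergent. Whatever I see, I can't claim native coordination or say that both ligands come from one chain.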